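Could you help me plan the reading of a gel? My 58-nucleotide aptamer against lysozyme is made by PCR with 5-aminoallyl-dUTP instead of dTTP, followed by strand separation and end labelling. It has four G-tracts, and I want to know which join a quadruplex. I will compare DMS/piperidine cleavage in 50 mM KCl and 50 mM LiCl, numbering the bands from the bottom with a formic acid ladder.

Your numbering needs to include the modified residues. Enzymatically made aptamers like yours are cleaved at aminoallyl-dU in both reactions, so these positions look like guanines. Counting each as a purine would displace every later assignment, even though the lanes agree.

Make the ladder from the modified aptamer. With its sequence beside you, match ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. Not every substituted site is certain to show, so don't force a match. Flag those bands separately, then judge your four tracts solely by which guanines fade in potassium.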